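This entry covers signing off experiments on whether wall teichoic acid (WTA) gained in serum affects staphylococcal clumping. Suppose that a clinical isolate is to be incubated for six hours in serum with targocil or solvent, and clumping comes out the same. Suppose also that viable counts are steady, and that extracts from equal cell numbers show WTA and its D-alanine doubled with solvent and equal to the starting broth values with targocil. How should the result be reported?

Report it as evidence against a role for the WTA increase in clumping.

1. Note what the polymer measurements establish. Unchanged phenotypes mislead when an inhibitor leaves WTA elevated, as 128 µg/ml targocil does in USA300 after 16 hours in human serum. Here, the treated cells are at their starting level under the actual assay conditions, so that objection does not apply.

2. Record the fraction of the rise remaining, (inhibitor − broth)/(serum − broth). It is zero in this case. The solvent culture shows that there was a rise to prevent, and the steady counts show that the block came without a loss of viable cells.

3. Keep the targocil data. Repeating the work with tarocin A1 or tunicamycin is unnecessary, because the drug used has already done the required job.

4. Compare clumping across replicates in the normal way, giving the difference and its confidence interval so that readers can judge its precision.

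5. Refer to the additional WTA in the conclusion, since the cells retain their original polymer, and sign off the experiment.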